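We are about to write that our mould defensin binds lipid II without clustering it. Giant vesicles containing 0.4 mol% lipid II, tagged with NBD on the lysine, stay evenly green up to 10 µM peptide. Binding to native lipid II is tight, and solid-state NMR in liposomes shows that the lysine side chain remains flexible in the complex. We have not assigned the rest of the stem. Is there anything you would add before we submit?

Your flexible lysine side chain does not show that the stem's backbone is free. The defensin could grip that backbone, and a dye on the lysine could then hide clustering entirely. Repeat the imaging with NBD at the omega end of the undecaprenyl tail, leaving the headgroup native. Because the precedent is only one ligand, let a dye-free test decide: look for assemblies by atomic force microscopy on bilayers containing 1 mol% native lipid II, with bilayers lacking it as controls. Hold the claim until you have both results.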